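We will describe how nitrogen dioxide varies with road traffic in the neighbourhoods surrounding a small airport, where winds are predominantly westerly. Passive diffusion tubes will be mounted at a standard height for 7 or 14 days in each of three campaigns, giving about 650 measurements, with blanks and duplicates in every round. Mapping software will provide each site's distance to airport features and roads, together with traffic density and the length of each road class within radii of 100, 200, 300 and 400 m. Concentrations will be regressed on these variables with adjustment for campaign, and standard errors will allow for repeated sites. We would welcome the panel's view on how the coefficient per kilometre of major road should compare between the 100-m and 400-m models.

The comparison depends chiefly on how quickly traffic pollution dilutes. The nitrogen dioxide increment from a major road is greatest at the kerb, falls steeply over roughly the first 100 to 200 m, and approaches local background within a few hundred metres. A kilometre of road inside a 100-m buffer lies entirely close to the sampler. A 400-m buffer covers sixteen times the area, and most of the road it captures is distant enough to contribute little. Each kilometre in the larger buffer therefore represents much less exposure.

The panel considered whether circular buffers could mislead under prevailing westerlies, since a road to the west will contribute more than an equivalent road to the east. This will leave some variation unexplained and may modestly weaken the fit. However, each tube integrates one or two weeks of changing winds and calm periods, and sites spread through several neighbourhoods should have roads on various sides. The coefficients will then reflect an average of upwind and downwind contributions at every radius. To reverse their order, distant roads would have to contribute more per kilometre than adjacent ones, which is implausible for ground-level emissions in this setting. Wind weighting is not needed to answer the question posed.

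Adjustment for campaign handles shifts in background between rounds, while the blanks, duplicates and allowance for repeated sites are appropriate. About 650 measurements should be ample to show the pattern. The 400-m estimate may have the smaller standard error, because road length varies more at that radius, and a smaller slope need not mean a poorer fit.

We expect both coefficients to be positive, with the coefficient per kilometre of major road clearly larger in the 100-m model, as a rough estimate by several-fold, and declining progressively through 200, 300 and 400 m.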